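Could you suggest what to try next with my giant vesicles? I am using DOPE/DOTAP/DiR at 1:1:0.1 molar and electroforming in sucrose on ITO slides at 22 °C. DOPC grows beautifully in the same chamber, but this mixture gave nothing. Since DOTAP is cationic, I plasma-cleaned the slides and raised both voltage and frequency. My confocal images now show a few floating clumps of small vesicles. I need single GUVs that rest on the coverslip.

The change that matters most is to swell the film at about 3 °C. Your adjustments address charge, but the DiR creates another obstacle. At nearly 5 mol%, it promotes connections between bilayers from around room temperature upward, which probably stop the layers from separating. Your lipids are already fluid, but they also need to be lamellar, and this mixture is lamellar in the cold.

1. Clean the ITO slides with nitrogen plasma. Spread about 15 µL of lipid at roughly 1 mg/mL in chloroform, and dry it under vacuum for 15 minutes.
2. Assemble the chamber with a 1 mm spacer and fill it with 150 mM sucrose.
3. Swell under the AC field for three hours at 3 ± 1 °C, measuring the temperature at the chamber. Avoid leaving the filled chamber on the bench beforehand, since the connections appear to persist once formed.
4. Over successive cold runs, step the amplitude upward from your DOPC setting. Record diameter along with yield, because cold swelling with stronger, faster fields can give smaller vesicles.
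5. Treat the coverslip with 1 mg/mL avidin for 10 minutes and rinse it to limit adhesion.
6. Transfer the sample into glucose of matching osmolarity and wait 30 minutes at 20 °C. Count only the GUVs that have settled, and image them at room temperature.

If the coverslip is still bare, confirm how cold the chamber really was before changing the coating. Keep vesicles that have fluid patches about twice as bright as their surroundings or show no visible flicker, as both occur in successful preparations.

The 3 °C setting is a working value, and its link to phase behavior is inferred. You can check the benefit by running a second chamber at 22 °C with everything else unchanged.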